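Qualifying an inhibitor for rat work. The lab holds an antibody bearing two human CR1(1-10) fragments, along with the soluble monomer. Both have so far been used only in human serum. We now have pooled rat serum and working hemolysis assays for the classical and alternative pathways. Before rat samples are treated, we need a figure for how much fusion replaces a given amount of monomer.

1. Titrate both proteins together in each pathway at matched serum dilution, because counting domains can mislead. In human serum, expect about twice the monomer's potency classically but 6 to 12 times in the alternative pathway, probably through bivalent C3b binding.
2. Calculate R = IC50(monomer) / IC50(fusion) for each pathway, using moles of intact protein. Human ratios may not carry over to rats, so use your own.
3. Divide the monomer concentration by the relevant R to estimate the equivalent fusion concentration. Keep both factors, since one cannot be assumed to serve both pathways.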